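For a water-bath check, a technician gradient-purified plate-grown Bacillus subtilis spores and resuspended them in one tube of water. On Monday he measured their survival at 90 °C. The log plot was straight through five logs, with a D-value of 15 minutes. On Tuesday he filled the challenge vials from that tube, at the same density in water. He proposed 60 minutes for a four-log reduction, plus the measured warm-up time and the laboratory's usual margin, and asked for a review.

The proposal is sound. A borrowed D-value can give too short a hold when it comes from purified spores and the challenge is only lightly washed, because cruder spores withstand wet heat longer even within one harvest. Here a single purified tube supplied both the curve and the vials, so the measurement already describes the challenge. The plot is also straight over the whole range required, which justifies 4 × 15 = 60 minutes. He should keep his allowances and proceed, with the routine verification vial in the coldest position.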